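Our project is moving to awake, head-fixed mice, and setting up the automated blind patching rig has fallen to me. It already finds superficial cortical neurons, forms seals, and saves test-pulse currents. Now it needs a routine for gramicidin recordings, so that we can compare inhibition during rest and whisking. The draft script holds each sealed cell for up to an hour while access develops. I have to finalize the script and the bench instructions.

With warm, fresh, concentrated gramicidin, usable cortical patches in vivo perforate within about 10 minutes of sealing. Series resistance (Rs) drops from around a gigaohm to around 50 MΩ, and patches still above 100 MΩ at that point reportedly never become usable. Our hour-long hold would spend 50 extra minutes on each dud. The routine should run as follows.

1. Just before recording, I warm the internal solution (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C and add gramicidin to 80 μg/mL from a 4 mg/mL DMSO stock. I vortex for 40 seconds, sonicate for 20, and back-fill.
2. The gigaseal starts the clock. The rig applies −10 mV steps and logs Rs every 30 seconds.
3. Rs in MΩ is 10 divided by the transient's peak in nA. The script averages two estimates, one from the measured peak and one from an exponential fit extrapolated to step onset.
4. A plateau below 100 MΩ starts acquisition. A reading above 100 MΩ at 10 minutes calls for a new pipette, even if Rs is creeping down.
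5. Online compensation stays off, since large current fluctuations in vivo can promote rupture. Afterward I apply Vm = Vcommand − 0.9 × I × Rs, using mV, nA, and MΩ.
6. Fast perforation is normal, so I judge integrity by the GABA-A reversal potential, typically near −63 mV in awake cortex. A sudden, lasting move toward 0 mV signals rupture. Breaking in deliberately at the end should cause that move if the patch held.

The deadline comes from one laboratory's experience, and less gramicidin, a drug-free tip fill, cooler tissue, or other cell types may need longer. I'll plot every early Rs time course. If most attempts fail, I'll remake the solution first. If successes crowd the deadline, I'll follow a few slow patches and lengthen the timeout only if they prove usable.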